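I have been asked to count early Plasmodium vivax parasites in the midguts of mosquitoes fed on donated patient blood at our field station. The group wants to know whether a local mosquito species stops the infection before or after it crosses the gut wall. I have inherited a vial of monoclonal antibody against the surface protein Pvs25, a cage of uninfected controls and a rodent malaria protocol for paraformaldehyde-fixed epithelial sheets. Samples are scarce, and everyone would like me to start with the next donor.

What would an empty sheet tell me? It would look like an early block, yet it might only mean that my antibody cannot bind fixed parasites. The falciparum Pfs25 antibody 32F71 apparently has that problem with paraformaldehyde. I do not know whether my clone shares it, and uninfected guts will be dark either way.

So my first material goes to a check. I will take bloodmeal ookinetes from a susceptible colony, confirm them with Giemsa, and stain portions unfixed, after paraformaldehyde, and after air-drying and two minutes in ice-cold acetone. Each gets an uninfected control.

If paraformaldehyde removes the signal, I will use whichever preparation worked for bloodmeal counts, and try intact, unfixed guts in PBS without detergent for early oocysts, imaging promptly in containment. Smears cannot show crossing, so for that I need complete, oriented 2 µm Giemsa sections, counting each parasite once. I must establish the timings for vivax myself.

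I will also hold back mosquitoes from every feed for mature oocyst counts. If those are plentiful after blank early guts, my staining missed the parasites.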